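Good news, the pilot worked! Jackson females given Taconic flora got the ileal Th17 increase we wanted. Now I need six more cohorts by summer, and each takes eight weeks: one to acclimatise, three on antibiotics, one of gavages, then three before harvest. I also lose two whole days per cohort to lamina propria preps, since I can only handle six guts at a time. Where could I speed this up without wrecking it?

Overlap the cohorts. Starting one every two weeks finishes all six in 18 weeks, or 13 with weekly starts, without changing the protocol that worked. Stagger deliveries to match ages, and handle Jackson controls first, in separate cages, to keep them uncolonised.

The best step to cut is the antibiotics. Your effect is most likely due to segmented filamentous bacteria (SFB), which readily colonise untreated Jackson mice and induce Th17 cells within about two weeks. A week of acclimatisation, two or three gavages of fresh material and a two-week wait would take about four weeks.

If you need the whole Taconic community, give one week of antibiotics and a day of plain water, then co-house each recipient with an untreated Taconic female until harvest. Stool flora become donor-like in about a day, against a week by gavage. Keeping three weeks for Th17 induction makes about five in all.

Test either short version alongside your next cohort before switching, checking faecal SFB by qPCR, ileal Th17 cells and, for whole-community transfer, 16S composition. Keep the original protocol if you want to pool with the pilot.

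For the preps, take only the last 8 to 10 cm of ileum if you currently take more, and have a colleague remove fat and Peyer's patches while you run digestions. Two staggered batches of six can then fit into one day, with groups balanced across both. Stimulate, stain for viability and surface markers, and fix that day, leaving intracellular staining and acquisition until morning. Avoid holding undigested gut overnight, since viability can suffer.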